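A bottle of oxygenated lake water can make more methane after receiving BES, an inhibitor of methane-producing microbes. Photosynthetic bacteria may be responsible. Subtracting the treated rate from the untreated rate then undercounts the intended microbes.

Catalase is added to honey to destroy peroxide, but it can also weaken a second antibacterial ingredient, methylglyoxal, so peroxide gets too much credit. In both cases, one reagent moves two processes, and the arithmetic recognises only one.

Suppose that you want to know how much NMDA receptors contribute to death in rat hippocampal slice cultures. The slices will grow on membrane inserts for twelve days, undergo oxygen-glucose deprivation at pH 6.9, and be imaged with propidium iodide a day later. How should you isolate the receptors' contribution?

Any answer based on a blocker will include whatever else that blocker changes. At this pH, the acid-sensing channel ASIC1a offers another route to death.

| Part | Lake | Honey | Slice |
|---|---|---|---|
| Reagent | BES | Catalase | AP5 |
| Target | Methanogens | Peroxide | NMDA receptors |
| Side effect | Other production rises | Methylglyoxal acts less | ASIC1a activity may rise |
| Estimate | Too low | Too high | Possibly too low |

The slice should resemble the lake, so a real contribution could be missed. This remains a suspicion, since the evidence comes from mouse neurons and transfected cells.

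Here, unlike in either parallel, part of the trouble is a removable ingredient. The L-isomer in DL-AP5 potentiates ASIC1a near pH 7.0, as glutamate does, so choose pure D-AP5 at 50 µM. Even blockers lacking that action can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. Assay the medium for glutamate, and compare vehicle with D-AP5, both with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. Protection seen only with psalmotoxin-1 would suggest a masked NMDA receptor contribution.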